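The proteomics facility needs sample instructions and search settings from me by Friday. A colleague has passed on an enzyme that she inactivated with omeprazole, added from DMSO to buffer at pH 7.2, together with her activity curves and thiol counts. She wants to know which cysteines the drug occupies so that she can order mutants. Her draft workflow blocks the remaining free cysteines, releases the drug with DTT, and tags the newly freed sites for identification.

I should verify that DTT frees those cysteines before approving any tagging, and ask the facility to look for drug still attached. Her workflow assumes a disulfide, which is reasonable after acid activation. At neutral pH, omeprazole can instead leave a nonreducible adduct, probably a thioether through benzimidazole C2. Occupied sites would then get no tag, and we could overlook the very residue she wants.

First I'll confirm that her stock never saw acid. I'll also prepare acid-activated drug for comparison, with both reactions ending up at pH 7.2.

To time the sampling, I'll fit A(t) = A₀exp(−kt) at several excess drug levels, taking the second-order constant from the slope of k versus concentration. Separate aliquots will get 5 mM DTT near 75%, 50% and 20% activity, and one will get none. I need to see activity go up. Holding steady only tells me that free drug is gone, and failure even at the early point argues against slow damage.

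The thiol count matters most for her tags. I'll sample either side of a 15-minute treatment with 5 mM DTT, spin, desalt and redetermine protein. Ellman's reagent in SDS gives thiols per monomer as ΔA412/(13,600 × molar monomer concentration) at 1 cm. If thiols and activity rebound, her workflow is sensible. If only thiols do, tagging may work, though the enzyme is probably damaged. If neither does, I'll map the adducts directly.

For that, I'll request tandem spectra of DTT-treated protein, allowing both two-ring and benzimidazole-only additions, since the pyridine portion may be lost. I'll calculate the masses myself, starting with +146.05 Da for methoxybenzimidazolyl substitution.

The proposed bond is uncertain and our enzyme may behave differently, so I'll also try reduction in denaturant for a hidden disulfide, plus circular dichroism and size exclusion for unfolding or dissociation. Then we can order mutants to learn which occupied cysteine actually controls activity.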